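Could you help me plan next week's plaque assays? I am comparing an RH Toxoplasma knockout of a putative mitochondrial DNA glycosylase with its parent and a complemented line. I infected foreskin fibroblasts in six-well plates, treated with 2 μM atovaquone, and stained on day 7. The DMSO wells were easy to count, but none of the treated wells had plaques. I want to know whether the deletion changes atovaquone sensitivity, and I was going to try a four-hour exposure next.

Keep the atovaquone on continuously and fix the treated plates at about day 12. A mitochondrial repair mutant can survive while growing too slowly to plaque by day 7. A four-hour pulse would measure recovery after washout, which is a different property.

1. Add about 500 tachyzoites per well to confluent fibroblasts, including spare plates for all three lines. Allow 4–5 hours of invasion without drug.
2. Aspirate the medium and uninvaded parasites. Add 1.5, 2 or 3 μM atovaquone, or matched DMSO, and leave it until fixation. Doses far above the EC50 can still separate strains.
3. Leave the scoring plates undisturbed. Examine treated spares at high magnification on days 5 and 7. Clusters of healthy vacuoles without clearing are survivors that need longer.
4. Fix one treated set on day 5 to catch fast growth.
5. Keep DMSO wells on separate plates and fix them on days 5–7, before plaques merge.
6. Fix the main treated plates for all lines together around day 12. That timing comes from one mutant lineage, so confirm on your spares that the clusters have become countable.
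7. Use methanol and crystal violet, and count even small plaques under a stereomicroscope. For each line, percent survival is 100 × treated plaques / DMSO plaques. Report both fixation days.

Abundant plaques on day 5 suggest resistance, whereas plaques that only appear late suggest tolerance. Retest survivors from an unfixed day-12 well. High survival with the same delay argues for tolerance across the population and against rare mutants.

Your complement may rescue only partly, because earlier mitochondrial DNA damage can persist. Run pyrimethamine or clindamycin for the same extended period to check specificity. Even then, late plaques cannot separate slow replication from quiescence followed by regrowth as the drug decays.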